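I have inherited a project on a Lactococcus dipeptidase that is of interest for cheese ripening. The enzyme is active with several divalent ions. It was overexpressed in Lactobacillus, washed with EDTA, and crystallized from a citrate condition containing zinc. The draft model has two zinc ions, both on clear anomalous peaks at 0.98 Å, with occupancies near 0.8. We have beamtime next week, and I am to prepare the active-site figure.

Those labels rest only on what went into the drop. Citrate could explain the occupancies, but so could manganese retained from the host, since 23 electrons divided by 28 is about 0.8. Either metal would give those peaks, so more refinement won't settle it.

What I chiefly need is one crystal measured at both 0.98 and 1.305 Å, straddling zinc's edge, with Friedel mates unmerged. Beforehand, I'll back-soak it and look for fluorescence at 5.90 keV (manganese) and 8.64 keV (zinc).

I'll phase both anomalous maps from the refined model, cut them at equal resolution, and use any sulfur peaks to allow for unequal noise. At the longer wavelength, a zinc peak should shrink to a fifth, whereas manganese should grow about 1.6-fold. Anything between could be a mixture. Growth also fits iron, cobalt, nickel or copper, so the spectrum must supply the name, with another edge bracketed if necessary.

Only then will I refine the supported element, with its own distances and separate occupancies, and inspect B-factors and residual density. My caption will describe this crystal without claiming which metal works in cheese.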